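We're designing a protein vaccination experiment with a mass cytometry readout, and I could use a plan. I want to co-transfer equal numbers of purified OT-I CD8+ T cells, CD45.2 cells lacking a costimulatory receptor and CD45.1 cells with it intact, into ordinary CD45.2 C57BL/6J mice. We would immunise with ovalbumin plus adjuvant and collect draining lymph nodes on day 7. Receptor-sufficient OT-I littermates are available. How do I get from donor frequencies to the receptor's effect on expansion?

Start by running the whole protocol with the receptor intact in both donors. The two CD45 labels do not always mark equal competitors. When wild-type C57BL/6J splenocytes are co-transferred into CD45.2 Rag1−/− mice, the spleen holds severalfold more CD45.1 than CD45.2 CD8+ T cells by day 18. That doesn't tell us how OT-I cells behave in immunised, lymphocyte-replete mice, but a comparable imbalance would pass for a costimulation defect on any cytometer.

1. Mix receptor-sufficient CD45.2 littermate cells 1:1 with your CD45.1 OT-I cells. Save some to measure the true starting ratio with your panel.

2. Inject four or five sex-matched recipients intravenously at your intended OT-I dose. Immunise them and take the nodes on day 7.

3. Make sure you can separate CD45.2 donors from the host. Your recipients have their own CD45.2 CD8+ cells, so you need an independent label, such as a Thy1 allele shared by both donors and absent from the host. Arrange this before injecting anything.

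4. For each mouse, divide the donor CD45.2/CD45.1 ratio in the nodes by the starting ratio and take log2. Equal performance gives zero, and a fourfold CD45.2 shortfall gives −2.

5. Repeat the pilot. If both runs centre near zero, you can reasonably judge knockouts against input with these stocks and conditions.

6. If the values are displaced, put a receptor-sufficient pair in every experiment, matched for competitor, recipients, sex, dose and timing. As a first attempt at correction, take its mean away from the knockout mean, which presumes that the two influences multiply. Don't borrow a number from the Rag1−/− system.

7. To confirm a remaining difference, try reversing the CD45 labels and see whether it stays with the knockout. Add cell counts and measurements of division and death, since frequencies cannot separate poor proliferation from poor survival.

Book the first instrument session for the pilot, and let its outcome set your knockout groups.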